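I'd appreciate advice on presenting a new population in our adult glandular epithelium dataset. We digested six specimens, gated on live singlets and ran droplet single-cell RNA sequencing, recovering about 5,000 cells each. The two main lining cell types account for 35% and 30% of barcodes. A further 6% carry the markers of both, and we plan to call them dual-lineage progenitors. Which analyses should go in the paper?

The most important analysis asks whether two attached cells would give the same profile. Your recovery suggests a doublet rate of a few percent, but that figure ignores neighbors whose tight junctions never separated. They can pass singlet gates and bring estimated rates to about 30%. Finding few epithelial-stromal pairs would not clear you, because the problem concentrates among cells joined to each other.

1. Set aside integration and trajectories, and cluster the six specimens individually.
2. Score cell cycle. Preserve dividing populations, which can have large libraries and mixed markers but show genes such as Mki67.
3. Plot UMIs and detected genes, noting whether your population exceeds both main types.
4. Search for markers separating it from both types. Doublets should have none.
5. Run DoubletFinder with 20% expected doublets and pN = 0.25, selecting pK by a sweep in each specimen. Note whether calls gather in your population.
6. Compute mean normalized profiles A and B for the main types, and form (A + B) / 2. Correlate your population's mean with this mixture, with A and with B. A best match to the mixture, at 0.99 or higher, points to doublets.
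7. If steps 3 to 6 all point that way, exclude the cluster and report it as putative doublets.
8. Calculate the implied overall rate as the mixed fraction divided by twice the product of the parent fractions. Yours is 0.06 / 0.21, about 29%. Preferential pairing or a large mixed cluster inflates this approximation. Extreme values call for reviewing dissociation, ambient RNA and possible real cells within the cluster.
9. Combine the cleaned specimens and test again at 10% to find smaller doublet clusters.
10. Ask whether the population persists across digestion protocols and agrees with lineage tracing.

The thresholds are practical conventions and cannot exclude rare intermediates. Retain the cluster if it has ordinary single-cell counts or its own markers, but show both programs inside individual cells, by tissue staining or imaging-verified isolation, before naming it.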